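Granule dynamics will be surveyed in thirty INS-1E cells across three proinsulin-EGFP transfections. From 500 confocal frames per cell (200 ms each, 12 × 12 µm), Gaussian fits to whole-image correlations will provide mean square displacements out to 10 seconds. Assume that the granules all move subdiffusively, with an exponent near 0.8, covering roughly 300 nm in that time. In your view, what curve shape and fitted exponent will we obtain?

My first question is whether correlating whole images loses anything I need by not following individual granules. The correlation peak at each lag is the distribution of displacements blurred by the granule image, so its variance is a constant size term plus a motion term. Different granules moving independently contribute mostly background. A single Gaussian would mislead if the population mixed docked granules with fast runners, because it would favour the narrow stationary peak. Here all granules share the same kind of motion, so I expect little distortion.

Next I check whether the movement is large enough to see. Taking 300 nm as the root mean square displacement gives 0.09 µm² at 10 seconds, about 0.014 µm² at one second and 0.004 µm² at one frame. The size term should be roughly 0.1 µm², so the peak's squared width nearly doubles over the range. The earliest points will be less precise, but the overall growth is easily measurable. The field is forty times the displacement, and the longest lag is only a tenth of the 100-second movie, so edge losses and limited duration should matter little.

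I also wonder about cell drift and bleaching. Uniform drift mainly moves the peak, which a fit with a free centre accommodates, while uniform bleaching mainly changes its height. Neither should appreciably change the growth in width.

I therefore expect a curve that starts at a positive intercept and rises with a gentle downward bend, without reaching a plateau, ending about 0.09 µm² above its start. Fitting σ²(τ) = σ₀² + Kτ^α should return an exponent near 0.8, with individual cells scattering by roughly 0.1. The intercept must be fitted or subtracted, since a log-log slope of the raw widths would be falsely low.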